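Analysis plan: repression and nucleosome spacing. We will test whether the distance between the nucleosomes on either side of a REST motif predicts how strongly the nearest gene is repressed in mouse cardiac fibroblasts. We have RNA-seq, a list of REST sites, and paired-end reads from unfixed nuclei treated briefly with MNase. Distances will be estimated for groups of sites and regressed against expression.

Distances will come from 162–188 bp fragments, which represent nucleosomes retaining linker DNA. Bound motifs can yield 122–137 bp fragments, so a conventional mononucleosome window could count REST as a nucleosome and shorten our estimates. We will track that class separately and omit 138–161 bp, including the canonical 147 bp. Because findings vary among laboratories, we will verify these limits by plotting length against distance from the motif. Naming the central particle or claiming REST loss will require H3 ChIP after light and heavier digestion, plus condition-matched REST ChIP.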